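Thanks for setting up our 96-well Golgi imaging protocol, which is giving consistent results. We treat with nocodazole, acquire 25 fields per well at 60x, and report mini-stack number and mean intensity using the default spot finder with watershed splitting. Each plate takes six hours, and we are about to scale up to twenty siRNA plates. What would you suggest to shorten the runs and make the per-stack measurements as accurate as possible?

Start by cutting fields. Subsample an existing plate to see how few preserve your control separation. If ten give about 100 cells per well, runs should drop to roughly two and a half hours. A high-NA 40x objective could save more, provided counts and lengths agree with 60x.

For accuracy, use background-subtracted integrated intensity with flat-field correction, since mean intensity depends on the watershed boundaries. Watershed can also miss paired mini-stacks, mimicking fewer, larger stacks. Pairing may not hold in your cells, so check a control and strong hits by STED or EM. If present, count each unsplit object as `max(1, round(length/l))` stacks, calibrating the single-stack length l (start at 0.6 μm), and divide each cell's summed intensity by its total stacks.

Before scaling up, pilot one plate, recording cell area and total Golgi signal too. Put controls on every plate, and fix at a constant nocodazole time.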